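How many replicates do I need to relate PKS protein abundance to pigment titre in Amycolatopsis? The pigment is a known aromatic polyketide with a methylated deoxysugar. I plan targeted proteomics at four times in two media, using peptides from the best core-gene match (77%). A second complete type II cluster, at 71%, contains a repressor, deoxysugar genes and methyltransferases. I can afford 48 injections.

Best answer: Your calculation assumes that the closest match in a conserved family is the member doing the work. Yet families like this keep similar sequences while their products diverge, probably leaving identity a better guide to ancestry than to function. Replication cannot repair a mistaken choice of what to measure.

Your peptides come from the closest match, but the pigment's decorations suggest the other cluster. You could obtain a precise lack of correlation and wrongly decide that enzyme abundance doesn't matter. Misranking of this kind can happen in Streptomyces, although labs report mixed results, and it needs checking in your genus.

First locate the sugar pathway by genome-wide tblastn with characterized proteins. If it is complete in the 71% cluster, with a glycosyltransferase nearby, treat that cluster as the provisional source of the whole pigment, including its backbone. Add core peptides from both clusters, and spend six injections on three producing and three nonproducing cultures. The producer's proteins should rise with the pigment, an assignment to confirm by knockout and complementation. Then use the variance of those peptides to set the replication for your remaining 42 injections.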